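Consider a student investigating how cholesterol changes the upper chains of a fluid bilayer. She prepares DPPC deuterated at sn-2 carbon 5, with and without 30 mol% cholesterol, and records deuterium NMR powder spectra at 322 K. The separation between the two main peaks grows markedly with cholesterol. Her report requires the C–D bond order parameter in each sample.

The standard conversion applies. Calculate |S_CD| = 4Δν/(3χ), where Δν is the peak separation and χ is about 170 kHz, and read the larger splitting as greater order.

Extra care is needed when lipid correlation times are inferred from a nitroxide or from confinement alone, because cholesterol can raise order while scarcely altering the host's time. Evidence on that varies between laboratories, so check any such inference with relaxation measurements. Here the student wants only order and measures it on the lipid itself, so the splittings fully answer her question.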